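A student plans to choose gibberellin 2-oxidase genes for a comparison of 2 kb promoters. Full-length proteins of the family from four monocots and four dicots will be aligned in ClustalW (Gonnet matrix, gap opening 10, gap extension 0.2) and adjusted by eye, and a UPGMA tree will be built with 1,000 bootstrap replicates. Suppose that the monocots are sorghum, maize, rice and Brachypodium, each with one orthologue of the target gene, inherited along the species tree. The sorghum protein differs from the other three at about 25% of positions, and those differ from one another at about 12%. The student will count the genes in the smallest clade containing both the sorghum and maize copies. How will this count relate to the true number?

Sorghum and maize are more closely related to each other than either is to rice or Brachypodium. Since the gene followed the species tree, the true smallest clade containing their copies holds two genes.

Could the tree-building method give a different grouping? UPGMA joins the most similar sequences first, so it reflects ancestry only when lineages evolve at about the same rate. Here they clearly have not: sorghum differs from its closest relative by 25%, while that relative differs from the more distant grasses by only 12%. UPGMA will therefore cluster maize, rice and Brachypodium first and attach the fast-evolving sorghum protein outside them. Bootstrap support may well be high, because resampled alignments retain the same rate difference.

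The student should choose promoters using maximum likelihood or neighbour joining, which allow unequal rates, with the dicot orthologues as an outgroup.

As planned, provided the other family members are more distant, the student will count four genes, twice the true number of two.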